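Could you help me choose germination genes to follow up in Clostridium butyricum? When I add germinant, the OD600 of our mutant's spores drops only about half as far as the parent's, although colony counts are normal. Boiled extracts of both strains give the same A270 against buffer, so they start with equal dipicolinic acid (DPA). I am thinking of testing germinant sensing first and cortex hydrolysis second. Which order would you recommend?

Reading boiled extracts against buffer is customary, but other absorbing compounds can make nearly DPA-free spores look normal. Missing DPA could itself explain your shallow OD drop, so settle that before choosing genes. Divide each preparation equally, boil one portion for an hour, and leave its partner at 37°C. Spin, then subtract the unboiled A270 from the boiled. Confirm by assaying both supernatants with terbium (270 nm excitation, 545 nm emission), including standards and a DPA spike. Evidence for this background comes only from Clostridium difficile, so let these controls decide for your strain.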